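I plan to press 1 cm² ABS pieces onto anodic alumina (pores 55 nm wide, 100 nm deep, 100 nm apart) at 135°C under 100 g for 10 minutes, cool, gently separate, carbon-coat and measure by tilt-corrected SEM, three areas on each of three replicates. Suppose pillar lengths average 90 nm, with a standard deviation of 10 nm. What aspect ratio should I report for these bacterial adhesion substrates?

The first thing I would check is whether 90 nm is a credible moulded length. Your weight supplies only about 10 kPa, but capillary pressure in a 55 nm pore is roughly 1–2 MPa, so wetting does most of the filling. At 135°C, ABS is about 30°C above its matrix glass transition. Taking a rough viscosity of one to ten million pascal seconds, filling 100 nm takes tens of seconds to several minutes, which fits your ten minutes. The rubber particles are mostly too large to enter, but the surrounding styrene-acrylonitrile can flow in.

Pillars can also stretch during release, becoming longer and thinner than their pores. That would be a concern if they exceeded the pore depth or looked necked. Yours are short, released after cooling, and average 90% of the depth, which is readily explained by nearly complete filling. Thermal shrinkage of around 1% is negligible.

Carbon coating could inflate the apparent width, since a few nanometres on each side adds roughly 10–20%. It changes height much less because it covers both tips and floor. The pore diameter is therefore a reasonable width for the uncoated pillars that the bacteria will meet.

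Report an aspect ratio of about 1.6, from 90 nm divided by 55 nm, with a standard deviation of about 0.2 from the length variation alone. State that it uses the tilt-corrected length and nominal pore diameter. The value of 1.8 describes the mould.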